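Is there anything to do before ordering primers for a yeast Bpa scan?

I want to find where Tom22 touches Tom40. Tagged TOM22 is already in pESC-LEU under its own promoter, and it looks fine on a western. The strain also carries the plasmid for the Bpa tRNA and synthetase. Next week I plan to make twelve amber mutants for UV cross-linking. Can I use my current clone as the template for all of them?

Fix the template first. pESC-LEU carries a leucine tRNA gene, possibly unannotated, starting 463 nucleotides ahead of the LEU2 start codon. It is reported to cut Bpa incorporation sharply, so you could miss real contacts.

Delete its HpaI–SfoI segment and religate the blunt ends, provided neither enzyme cuts elsewhere, including your insert. Otherwise, remove the gene by inverse PCR, preserving the LEU2 promoter. Sequence the join, check growth without leucine, and then make your mutants.

The evidence is only qualitative, so try one mutant on both backbones to gauge the effect.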